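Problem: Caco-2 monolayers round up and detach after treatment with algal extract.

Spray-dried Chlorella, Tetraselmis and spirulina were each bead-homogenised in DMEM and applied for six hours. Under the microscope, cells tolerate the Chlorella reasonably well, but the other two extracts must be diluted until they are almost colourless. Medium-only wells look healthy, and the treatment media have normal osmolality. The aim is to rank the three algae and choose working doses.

Likely cause: Much of the damage may come from washable material on the powder. Drying leaves growth-medium residues on freshwater and marine algae alike. Direct homogenisation dissolves them into the extract, where neither centrifugation nor sterile filtration can remove them. Normal osmolality does not clear the powder of suspicion, since 0.01% sodium chloride adds only about 3 mOsm/L.

Remedy: Wash all three powders before breaking the cells. Tolerated doses may rise anywhere from about twofold to a thousandfold, so no common correction factor will rescue the ranking.

1. Mix powder gently into isotonic medium at 10% w/v, keeping the cells whole.
2. Spin just fast enough to pellet them, and keep the supernatant.
3. Repeat with fresh medium, keeping this wash separately.
4. Return to the original volume, bead-homogenise at 4°C and verify breakage by microscopy.
5. Remove beads and debris at 200 × g for 10 minutes. Harder spins or filtration may remove lipophilic constituents. Freeze aliquots at −70°C.
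6. Compare washed and unwashed extracts for the whole exposure, in tenfold steps from 1% to 0.0001%, then more finely near the threshold. Here, % w/v = 100 × starting grams of powder ÷ millilitres of homogenate ÷ dilution factor.
7. Work at about half the washed limit, and confirm viability there.

Verification: Apply the washes at matching powder-equivalent doses. Harmful washes and a milder extract point to removable material. Wash again if the last wash still causes damage. Compare protein and pigment across the fractions, because algae damaged by drying can leak, and a depleted extract also looks milder.

Limits: Salts are suspected, but algal compounds could contribute. The expected gains are rough and apply to short exposures, so longer treatments may need lower doses. Test both fractions if you care about soluble compounds or the product as eaten.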